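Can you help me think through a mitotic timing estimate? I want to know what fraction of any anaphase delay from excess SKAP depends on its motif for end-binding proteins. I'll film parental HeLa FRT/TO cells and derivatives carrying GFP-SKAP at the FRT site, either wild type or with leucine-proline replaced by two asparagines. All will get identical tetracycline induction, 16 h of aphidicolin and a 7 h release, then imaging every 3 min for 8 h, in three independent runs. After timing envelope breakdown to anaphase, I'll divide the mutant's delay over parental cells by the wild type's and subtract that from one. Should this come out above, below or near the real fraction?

The calculation treats the wild-type delay as the sum of a motif-dependent part and a remainder, with the mutant measuring the remainder. Replacing leucine-proline with two asparagines is a well-suited way to disable an SxIP-type motif, since it removes the hydrophobic contacts with end-binding proteins while leaving the rest of SKAP intact. Subtracting the parental time removes the shared effects of tetracycline, aphidicolin and filming.

One risk is unequal protein abundance. A less abundant mutant would cause less delay and inflate the apparent motif dependence. However, both constructs occupy the same FRT site under the same promoter and induction, and two substitutions in a flexible region are unlikely to change stability much. A substantial bias would need a substantial expression difference, which GFP intensity would readily show.

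A second is that the mutant could displace endogenous SKAP from astrin and create a delay of its own, lowering the estimate. That would require loss of end binding to impair anaphase onset appreciably. The mutant retains its astrin-binding and direct microtubule-binding regions, so it should still support the main kinetochore functions, making this a less likely source of major error.

The third is the recording window, because losing the longest mitoses would shorten the wild-type delay most and lower the fraction. Filming covers 7 to 15 hours after release, and the mitotic wave should arrive at roughly 8 to 12 hours. Most cells therefore have several hours to complete a stage normally lasting under an hour. Only prolonged arrests would cause serious losses, and the 3-minute interval is adequate for delays of tens of minutes.

The estimate should come out near the real fraction, provided the wild type produces a clear delay to divide by. For illustration, times of 40, 80 and 50 minutes for parental, wild-type and mutant cells would give 1 − 10/40, or 75% dependence on the motif.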